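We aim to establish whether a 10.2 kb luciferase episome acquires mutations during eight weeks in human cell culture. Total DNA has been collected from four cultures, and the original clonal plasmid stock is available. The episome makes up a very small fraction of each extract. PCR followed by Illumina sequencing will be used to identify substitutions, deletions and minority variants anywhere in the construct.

The primers will face inward, with separate binding sites in unique sequence and 130 bp between their 5′ ends, and the enzyme will be PrimeSTAR GXL. Under these conditions the small product does not crowd out full-circle amplification. We expect an additional 10.33 kb product containing a template-derived copy of both binding sites. Conventional back-to-back primers would substitute oligo sequence for roughly 50 bases, making mutations there invisible.

We will isolate the large product on 0.7% agarose, sequence it, assemble it de novo and merge the repeated ends. After removal of terminal primers, only reads that cross a primer's 5′ boundary will count toward calls at its site. Reads will be remapped, and sudden depth changes outside the overlap will be examined for deletions.

The clonal stock will be processed identically. If its errors stay below 0.3% using bases above Q30, the minority variant cutoff will be 0.5%. Because the small product could conceivably transfer oligo sequence into internal copies, mixed primer-site calls will require confirmation by an independent amplicon.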